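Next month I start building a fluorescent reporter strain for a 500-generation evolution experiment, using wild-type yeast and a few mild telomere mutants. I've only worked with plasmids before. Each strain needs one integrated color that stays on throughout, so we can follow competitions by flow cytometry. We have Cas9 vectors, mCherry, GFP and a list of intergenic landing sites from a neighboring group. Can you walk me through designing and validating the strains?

I'd use Cas9 to put each color, marker-free, at the same landing site, and make every genotype in both colors so you can swap them in competitions.

1. Choose a site your neighbors have validated, well over 100 kb from telomeres and away from silent loci. Telomere mutants can alter silencing, and those with capping defects can expose hypermutable single-stranded DNA 70 kb or more inward in some cells, even when growth looks normal. That could knock out the color more often in your mutants. The reach may vary by allele, so leave a generous margin. Sequence the site in your background.
2. Give both colors the same promoter and terminator. TEF1 and ADH1, respectively, are good defaults. The TDH3 promoter is brighter but may cost more fitness.
3. Amplify the cassettes with 50 to 60 bp homology arms, designed so integration destroys the guide target. Cotransform about 1 µg with a few hundred nanograms of Cas9/guide plasmid. If efficiency is poor, try another guide or 500 bp arms.
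4. Check both junctions by PCR, sequence the insert, and lose the plasmid. Freeze three independent clones that grow on glycerol.
5. Check telomere lengths against the parents, and confirm a single fluorescent peak after 50 to 100 unselected generations.
6. Compete each clone against its parent and the opposite color for 20 to 30 generations, in triplicate, aiming for fitness differences below about 1%.

For flow, include unlabeled and single-color controls and gate out doublets. Check now that your cytometer has a 561 nm laser, because 488 nm excites mCherry poorly. During evolution, freeze samples and check for dark cells every 50 generations.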